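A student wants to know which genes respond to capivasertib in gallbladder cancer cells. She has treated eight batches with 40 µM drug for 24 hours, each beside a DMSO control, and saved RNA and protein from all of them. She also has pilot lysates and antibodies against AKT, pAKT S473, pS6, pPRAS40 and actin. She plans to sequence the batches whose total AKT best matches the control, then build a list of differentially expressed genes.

**1. How could her selection distort the gene list?**

Prolonged exposure to an ATP-competitive inhibitor such as capivasertib can deplete AKT protein. Selecting for unchanged AKT could therefore favor weakly treated batches and understate the transcriptional response.

**2. Which batches should she sequence?**

She should use those with reduced downstream phosphorylation and even actin. For each band, she divides the treated band/actin value by the matched DMSO value. A batch qualifies when pS6 falls and pPRAS40 confirms it, whether total AKT drops or holds steady. Cutoffs should come from about three independent pilots, reject comparisons of DMSO with DMSO, and be fixed before sequencing. She should also confirm viability. At this dose, even qualifying batches may show expression changes unrelated to AKT.

**3. Could she rank batches by pAKT/total AKT instead?**

No, because halving AKT doubles that ratio without any gain in pAKT. She should examine pAKT/actin separately. It usually rises with capivasertib, but the direction can vary among inhibitors and cells, so her pilots should set the expectation.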